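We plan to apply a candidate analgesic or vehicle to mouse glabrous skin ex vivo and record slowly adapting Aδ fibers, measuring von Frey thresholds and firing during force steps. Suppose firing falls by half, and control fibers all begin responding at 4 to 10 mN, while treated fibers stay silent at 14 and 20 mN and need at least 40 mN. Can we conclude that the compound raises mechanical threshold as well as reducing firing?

Start with filament forces F(1) < F(2) < F(3), and so on. A fiber with threshold T is scored as F(k) whenever F(k−1) < T ≤ F(k). Different thresholds within one interval therefore receive the same score, which is why tied medians cannot establish that threshold is unchanged.

Your readings lie several intervals apart. The inequality gives T ≤ 10 mN for controls and T > 20 mN after treatment, a separation that rounding cannot create. Compare the filament scores as usual, and report a raised threshold alongside the reduced firing.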